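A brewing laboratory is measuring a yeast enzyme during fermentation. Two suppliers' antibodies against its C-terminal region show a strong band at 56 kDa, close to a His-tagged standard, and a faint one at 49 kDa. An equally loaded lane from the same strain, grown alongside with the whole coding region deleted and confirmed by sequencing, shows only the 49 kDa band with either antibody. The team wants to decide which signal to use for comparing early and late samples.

Most people would take the strong band near the standard, and here that is correct. The reason follows from how a band forms.

Within the linear range, the background-subtracted signal at a position is S = aT + X, where T is the amount of target there, a is the antibody's response to it, and X is cross-reacting signal. The usual choice fails when antibodies against overlapping regions share a large X and a tag slows the standard into that position. A weaker, lower band may then be the real protein.

This blot, however, includes a verified deletion in the same sample type. Deletion sets T to zero, leaving S = X. Nothing remains at 56 kDa, so X is negligible there and the parental signal is aT. The 49 kDa band persists without the gene, so it is nonspecific.

No further antibodies or constructs are needed. Measure the 56 kDa band on unsaturated images, subtract local background and divide by the lane's total protein signal. The ratio of late to early values on the same blot gives the relative change.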